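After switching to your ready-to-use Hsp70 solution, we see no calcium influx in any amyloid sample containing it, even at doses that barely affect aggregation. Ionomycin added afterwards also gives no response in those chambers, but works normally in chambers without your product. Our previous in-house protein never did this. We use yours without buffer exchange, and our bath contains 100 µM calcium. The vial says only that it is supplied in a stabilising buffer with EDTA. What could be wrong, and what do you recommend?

The most likely cause is that the EDTA in our buffer is chelating your calcium. It binds calcium roughly one to one, so a final concentration near 100 µM would remove almost all of it. A stock containing 1 mM would do that at a tenfold dilution. This also explains the failed ionomycin response, so those runs cannot show whether Hsp70 is protective.

We recommend exchanging the protein into your assay buffer with a spin desalting column (about 7 kDa cutoff), using two passes for thorough removal, and then remeasuring its concentration. Include the usual magnesium and potassium if you need ATP-dependent activity.

To confirm the cause quickly, add calcium to about 1 mM excess in an affected chamber containing ionomycin. The signal should return. You can also test protein-free filtrate from a centrifugal concentrator, which should reproduce the block. If extra calcium doesn't help, check that the vesicles or cells still hold their dye, since another additive could be causing leakage. Dialysis is then worth trying.

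If you cannot exchange the buffer, send us the lot number to confirm the EDTA concentration, then supplement calcium to restore 100 µM free, with matched buffer in all controls.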